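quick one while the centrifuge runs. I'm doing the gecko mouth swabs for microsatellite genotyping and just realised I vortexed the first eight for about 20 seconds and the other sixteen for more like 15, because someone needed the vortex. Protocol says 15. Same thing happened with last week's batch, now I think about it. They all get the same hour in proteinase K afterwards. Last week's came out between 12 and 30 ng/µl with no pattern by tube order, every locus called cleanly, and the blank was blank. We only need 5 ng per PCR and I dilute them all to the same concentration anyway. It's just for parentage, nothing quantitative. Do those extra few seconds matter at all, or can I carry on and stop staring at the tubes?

Carry on, those five seconds don't matter. The vortex just loosens cells and mixes them, while the hour in proteinase K does the real work, and microsatellite targets are far too short for that little extra shearing to affect them. Last week's batch had the same variation and every locus called cleanly, so treat all 24 as usual.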